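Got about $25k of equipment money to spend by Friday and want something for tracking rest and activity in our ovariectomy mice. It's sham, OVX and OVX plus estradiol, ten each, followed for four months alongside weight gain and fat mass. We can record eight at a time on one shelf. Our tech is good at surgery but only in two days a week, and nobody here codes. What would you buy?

I'd buy an eight-cage piezoelectric system, such as PiezoSleep from Signal Solutions, with its computer and analysis software. A sensor under the cage floor picks up breathing and movement, giving automatic sleep and wake scoring plus a relative activity measure, without surgery or coding. That suits your study because OVX mice will become heavier and less active. Beam systems can miss extra sleep in diet-induced obese mice, and might do the same after OVX.

Ask today for a quote covering cages, spare sensors, licenses, training and shipping, as I can't promise the current price. Confirm that it fits your shelf, and ask for EEG validation data in females and heavier mice. Check also whether purchasing needs an order or an invoice by Friday. Spend anything left on an infrared camera and backup power.

Thirty mice means four runs, with two or three from each group per run. Give each run a week, with two days to settle and four or five to record, so your tech changes over on the same weekday and each mouse is recorded every four weeks. Stagger surgeries to match, and get a baseline first. Recording requires single housing, so treat all groups alike and return females to the same cagemates. Keep bedding amounts fixed, and measure fat mass after recording so handling doesn't disturb sleep. Four or five days also covers roughly one estrous cycle in the shams, whose activity varies across it. Spot-check scoring against video once weights diverge.

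I'd choose beam frames instead if distance traveled matters more than sleep, reporting their output only as locomotor activity, or passive infrared sensors if you only need inexpensive daily rhythms. Skip wheels, since running itself changes fat mass. EEG telemetry is better if you need reliable REM and NREM staging, but eight channels will probably exceed your budget, and battery life and postoperative care are awkward over four months with a part-time tech. Those surgical skills would be better spent on a small EEG validation group using borrowed equipment.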